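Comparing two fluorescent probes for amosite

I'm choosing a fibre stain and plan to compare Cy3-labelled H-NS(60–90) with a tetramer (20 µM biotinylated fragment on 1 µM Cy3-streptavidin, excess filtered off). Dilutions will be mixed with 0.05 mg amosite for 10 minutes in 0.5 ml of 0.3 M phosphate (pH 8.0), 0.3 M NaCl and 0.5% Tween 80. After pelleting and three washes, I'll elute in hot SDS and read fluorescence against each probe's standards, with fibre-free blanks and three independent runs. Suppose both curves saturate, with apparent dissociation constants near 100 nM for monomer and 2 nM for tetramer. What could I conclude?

If I follow a probe molecule, it gets ten minutes to find a fibre and then faces three washes in which letting go is largely irreversible. A monomer may well leave, while a tetramer can hold on with one arm as another rebinds. Could washing create the difference? Losing a similar fraction at every concentration lowers the plateau without moving the midpoint, so I doubt it explains a fiftyfold shift. It does mean that the values describe binding that survives washing.

Next I picture the tetramer at 2 nM, where the tube holds only 1 pmol. The fibres could take up a substantial share of that, and ten minutes may be too short for equilibrium. Either effect could shift the value severalfold, but both would make the tetramer look weaker than it is, so the ranking survives.

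I also wonder whether streptavidin itself grips the mineral, which fibre-free blanks wouldn't reveal. To explain the result, it would need to contribute substantial, wash-resistant binding at low nanomolar concentrations. Streptavidin is not strongly charged, and here it meets a surface bathed in concentrated phosphate, salt and 0.5% Tween, which suppress most casual adsorption. Several attached binding peptides are a much likelier cause. A biotin-blocked Cy3-streptavidin series would be an easy confirmation.

I would conclude that the tetramer binds amosite with about fiftyfold higher apparent affinity under these conditions, most likely through avidity. Even allowing for four peptides per probe, the advantage is about twelvefold. I'd choose it as the stain, starting at roughly 10–20 nM. I'd report both constants as apparent values, without inferring that each peptide binds more tightly or that the probe distinguishes amosite from other fibres.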